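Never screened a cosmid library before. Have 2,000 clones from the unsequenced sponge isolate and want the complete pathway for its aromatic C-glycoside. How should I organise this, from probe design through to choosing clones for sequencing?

I'd screen pooled clones by PCR for both backbone and sugar genes, since the isolate may have several aromatic PKS clusters. Use published degenerate primers for the type II ketosynthase alpha subunit and, if your sugar is a 6-deoxyhexose, dTDP-glucose 4,6-dehydratase. C-glycosyltransferases are less dependable primer targets. Amplify genomic DNA first, sequence about ten cloned products per target, and design specific primers for each distinct sequence. Add 5% DMSO for GC-rich DNA.

Array the clones in 21 plates of 96 wells and freeze duplicates in 20% glycerol. Screen one pool per plate, then row and column pools from positive plates, and confirm single colonies. Include genomic DNA and empty-vector host controls, because E. coli has its own dehydratases. With 35 to 40 kb inserts and an 8 Mb genome, expect about nine hits per locus. If PCR is unreliable, use colony hybridisation with DIG-labelled amplicons.

Prioritise clones carrying both markers, even if another ketosynthase matches your compound's family somewhat better, since that similarity reflects ancestry more than product. Compare their BamHI digests and end sequences, and fully sequence three or four that overlap and extend furthest. The pathway may span several cosmids, so rescreen with end primers wherever biosynthetic genes reach an insert boundary. Sugar genes don't always mark the right PKS, so confirm the assignment by disruption or heterologous expression.

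If you can, also sequence the isolate now. A draft genome usually costs a few hundred dollars and replaces the degenerate primer step.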